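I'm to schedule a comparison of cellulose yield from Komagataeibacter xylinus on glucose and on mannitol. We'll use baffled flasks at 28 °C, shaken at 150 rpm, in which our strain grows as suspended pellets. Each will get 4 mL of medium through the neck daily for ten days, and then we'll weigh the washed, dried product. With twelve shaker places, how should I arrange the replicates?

Daily feeding from above makes me wonder whether I need a pilot run first. In a still vessel, additions submerge the floating pellicle and a new one forms over it, leaving unbonded sheets. Getting one slab then takes mesh with roughly 1 mm openings, fixed at the original surface.

That sequence needs a surface layer to submerge, however, and these flasks won't have one. The pellets already circulate in the liquid, and each feed simply mixes in around them. There is nothing to anchor, so all twelve places can go to the comparison.

I'll grow six independent starters and split each between a glucose flask and a mannitol flask. I'll randomise their positions, feed at the same hour each day, harvest together on day ten and analyse the six paired differences.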